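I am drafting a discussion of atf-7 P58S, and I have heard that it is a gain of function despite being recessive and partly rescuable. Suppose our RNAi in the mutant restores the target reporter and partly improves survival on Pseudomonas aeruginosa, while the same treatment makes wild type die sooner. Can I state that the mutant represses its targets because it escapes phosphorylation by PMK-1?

You can give that as the leading explanation, but your RNAi tests whether the protein causes the defect and says nothing direct about its phosphorylation.

State the gain of function outright. P58S holds target expression down, and depleting it restores the reporter and partly improves survival. Poor survival after RNAi in wild type cannot classify the allele. Nulls outlive P58S on this pathogen and retain roughly normal basal expression, although they lose induction.

Show knockdown in both genotypes, and write, "P58S actively represses its targets, most likely by evading a PMK-1 phosphorylation switch."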